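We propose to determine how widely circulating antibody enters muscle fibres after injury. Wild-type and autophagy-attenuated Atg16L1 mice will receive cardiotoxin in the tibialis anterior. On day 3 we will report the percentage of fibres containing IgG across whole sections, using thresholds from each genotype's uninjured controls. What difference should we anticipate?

This design rests on one stain in a mutant, which made me ask whether it might collect an unintended population. That error arises when a marker stands for some other property, and cells lacking that property carry it too. It is a real risk when IgG stands for death: in these mutants, normal-looking fibres outside the infiltrate can admit IgG and internalise dystrophin yet apparently survive, so a necrosis study must score them as leaky and follow them up.

Your question, however, is antibody entry itself. A fibre containing IgG belongs in your numerator whether it later lives or dies. Expect a higher percentage in mutants, possibly most of the section, although the evidence is limited. Count every positive fibre, as proposed.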